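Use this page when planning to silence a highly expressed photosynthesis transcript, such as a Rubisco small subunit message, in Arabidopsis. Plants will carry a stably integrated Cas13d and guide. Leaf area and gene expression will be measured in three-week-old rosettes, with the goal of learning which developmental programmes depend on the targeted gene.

In transfected 293FT and neuro-2A cells, DjCas13d typically alters hundreds of other genes when its target is abundant, even with undamaged rRNA. hfCas13d alters far fewer with roughly equal silencing. Labs differ on this, and leaves need their own test.

1. Build hfCas13d lines as the first choice, because a slightly stronger knockdown is no evidence of a cleaner one.
2. Build DjCas13d lines alongside them. Give each enzyme the shared targeting spacer or a non-targeting one, with its own direct repeat, using at least three independent lines per construct.
3. Express untargeted mCherry separately to flag side effects.
4. At three weeks, measure knockdown by qPCR and reporter loss against each enzyme's control. Keep hfCas13d if silencing is sufficient and its loss is no worse.
5. Otherwise, compare both by RNA-seq against matched controls, since normal fluorescence cannot certify specificity.
6. Verify important leaf traits and genes with a mutant or artificial microRNA, which avoids Cas13 altogether.

Take the hfCas13d lines forward unless your leaf sequencing supports switching.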